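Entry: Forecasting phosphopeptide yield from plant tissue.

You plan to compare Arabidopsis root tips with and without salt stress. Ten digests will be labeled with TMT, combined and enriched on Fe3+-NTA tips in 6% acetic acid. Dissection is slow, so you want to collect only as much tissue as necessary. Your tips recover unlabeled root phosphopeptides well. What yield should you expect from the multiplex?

Most people would multiply the pooled input by their established recovery, then confirm that the eluate is mostly phosphopeptides. That can overestimate the yield. TMT-labeled phosphopeptides can pass through Fe3+-NTA, and the tag itself probably weakens their retention. Eluate purity says nothing about what escaped, and reporter ratios can look normal because the channels are lost together. Expect that you may recover less, and measure how much.

1. Digest some easily harvested whole roots. Label half with TMT, mock-label the other half, and desalt both.
2. Load equal amounts of each half in 6% acetic acid and in 0.5% acetic acid, making four conditions. Equilibrate the tips for the milder load with 0.5% (v/v) acetic acid at pH 3.0.
3. Process the 6% tips as usual. Wash the others with 1% trifluoroacetic acid in 80% acetonitrile, then with 0.5% acetic acid. Elute with 200 mM ammonium dihydrogen phosphate and desalt.
4. Save every flow-through and wash, and re-enrich them.
5. For each condition, divide the phosphopeptide signal found on re-enrichment by the total from both rounds. Compare these fractions, because labeling itself changes raw signals and identification counts.
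6. Compare labeled standards added before and after enrichment to get absolute recovery. Re-enrichment cannot find peptides that never bind.

Extra loss confined to the TMT half points to the label or its by-products. Equal loss in both halves points to the buffer, handling or tip capacity.

The milder load is the first thing to try when labeled peptides escape. It suits six-plex HeLa digests at 25 µg per channel on silica tips, and your pilot will show what it does for roots. Stay with 6% if little labeled material is lost. Otherwise, switch if 0.5% loses less with acceptable specificity, and dissect enough tissue to cover the labeled recovery you measured.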